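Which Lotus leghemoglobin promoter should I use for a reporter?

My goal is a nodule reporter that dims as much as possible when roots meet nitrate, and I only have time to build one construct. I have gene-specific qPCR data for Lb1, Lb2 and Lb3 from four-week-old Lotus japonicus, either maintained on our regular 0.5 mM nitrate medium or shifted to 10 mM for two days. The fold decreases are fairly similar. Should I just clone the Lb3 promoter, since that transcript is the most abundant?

Don't choose until you have ranked the genes against plants grown without nitrate. Your medium is fine for nodulation, yet just two days on it can take away over half of Lb1 mRNA and about a third of Lb3. The most sensitive gene loses the most baseline, so different promoters can look alike.

Raise inoculated plants on nitrogen-free medium. For the closing two days of the fourth week, give them 0, 0.5 or 10 mM KNO₃, with 10 mM KCl as a salt check. Collect the nodules together and normalize to two stable references. Rank the genes by expression at 0 mM divided by expression at 10 mM.

The share lost at the low dose is f = 1 − (expression at 0.5 mM / expression at 0 mM), and that baseline shrinks fold repression to (1 − f) times its true value. Don't use this to repair your old numbers, because the effect of continuous exposure is uncertain. An extra group on your regular medium would reveal it.

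Clone the most responsive candidate that is adequately expressed, remembering that Lb1 fades as nodules mature. Then validate the reporter itself against nitrate-free plants, since protein need not follow mRNA.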